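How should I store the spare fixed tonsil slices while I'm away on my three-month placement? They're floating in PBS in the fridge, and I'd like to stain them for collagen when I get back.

Move them into fresh PBS with 0.02 to 0.05% sodium azide and leave them at 4°C. Collagen in fixed tissue is very stable, so three months is no problem. The real risks are microbial growth, especially as tonsil is not sterile to begin with, and drying out.

Check that the current buffer is clear, rinse the slices, and transfer them with a soft brush into screw-cap tubes filled nearly to the top. Adding 100 microlitres of 2% azide stock to 10 ml of PBS gives about 0.02%. Tubes are safer than multiwell plates, which can dry out even when wrapped. Seal the caps with Parafilm and put them in a box away from the back wall of the fridge, where things sometimes freeze. Azide is toxic, so label it, keep it away from acids and collect it as chemical waste.

If the placement might overrun considerably, or you may want to stain delicate antigens later, put half into cryoprotectant at minus 20°C. A standard mix is 30% ethylene glycol and 30% glycerol in phosphate buffer, and the slices should equilibrate in it overnight in the fridge first. If you have no azide and only plan picrosirius red or Masson's trichrome, 70% ethanol at 4°C also works well, with a little shrinkage. Avoid freezing them in plain PBS, which causes ice damage, or leaving them in fixative, which makes antibody staining harder.

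When you return, give them three ten-minute washes in PBS, or longer for thick slices. This matters particularly for HRP detection, which azide inhibits. Dye stains need no antigen retrieval, but collagen antibodies often benefit from a brief pepsin digestion or heat retrieval, so try one spare slice first.

Before leaving, write your name and return date on the box, and ask a colleague to check the liquid level halfway through and rescue it from any fridge clear-out.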